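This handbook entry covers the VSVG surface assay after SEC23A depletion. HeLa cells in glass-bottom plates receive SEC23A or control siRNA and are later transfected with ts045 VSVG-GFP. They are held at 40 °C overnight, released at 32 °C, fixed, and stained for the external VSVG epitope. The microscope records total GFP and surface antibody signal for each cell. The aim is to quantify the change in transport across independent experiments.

Always report this assay by expression level. Inhibition may be only about 10% at low to medium load but about 30% at high load, probably because SEC23B copes with modest amounts of cargo. These figures rest on little evidence, so verify the pattern at step 6.

1. **Keep the brightest healthy cells.** They carry most of the phenotype. Also keep cargo-positive cells without surface signal, since they may be the most inhibited.
2. **Avoid detector saturation and titrate the antibody.** This rules out technical plateaus. Never cap expression where surface signal flattens, because export capacity may become limiting there.
3. **Divide surface signal by total GFP after correcting both for background.** This expresses each cell's delivery relative to the cargo it made.
4. **Assign expression classes before comparing conditions.** No standard cutoff exists. Start with the upper fifth of control GFP values as high, and divide the remainder into low and medium. Share boundaries across conditions within an experiment so that like loads are compared. Aim for at least 50 to 100 cells per class, condition and experiment to obtain stable medians.
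5. **Calculate and report each class separately.** Pooling lets the many modest expressers mask the defect. In each experiment, R is median knockdown transport over median control transport, and percentage inhibition is 100 × (1 − R). Test log R against zero across experiments, with high as the prespecified main comparison. Test log R(high) − log R(low) for load dependence.
6. **Graph transport against GFP.** The conditions should diverge as expression rises. Vary the cutoff and compare expression within classes to ensure that the grouping has not created the difference.
7. **Check a negative result before accepting it.** If bright cells are rare, acquire more or raise expression. Include combined SEC23A and SEC23B depletion, which should inhibit transport even at ordinary loads.
8. **State the load in your conclusion.** Impaired export of an abundant reporter does not prove that endogenous cargo is affected.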